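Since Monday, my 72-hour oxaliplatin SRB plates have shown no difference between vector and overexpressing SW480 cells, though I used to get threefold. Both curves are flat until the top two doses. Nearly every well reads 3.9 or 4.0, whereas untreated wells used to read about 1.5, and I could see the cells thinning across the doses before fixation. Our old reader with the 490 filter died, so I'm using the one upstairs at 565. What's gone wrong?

Your readings are almost certainly saturating the upstairs reader. SRB absorbs near its maximum at 565 nm, several times more strongly than at 490, so wells that used to read 1.5 now exceed the ceiling of about 4. Only the top two doses remove enough cells to come back into range, which flattens both curves and hides your threefold difference.

Reread the same plates at 490 nm if the reader allows it. Otherwise try 510 or 450, aiming for untreated wells below about 2. If the curves reappear, you have your answer.

If you're stuck with 565, transfer 20 µL of solubilised dye into 180 µL of 10 mM Tris base in a fresh plate, treating every well and blank alike. Simply topping up the original wells won't help, because the longer light path cancels the dilution. Check that a further twofold dilution halves the blank-subtracted reading.

The saturated numbers can't be rescued, but any plates you've kept since Monday probably can. If they've dried out with the dye still in them, redissolve it in the original volume and shake well before reading. Only if the two lines still overlap with readings in range would I recheck the overexpression.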